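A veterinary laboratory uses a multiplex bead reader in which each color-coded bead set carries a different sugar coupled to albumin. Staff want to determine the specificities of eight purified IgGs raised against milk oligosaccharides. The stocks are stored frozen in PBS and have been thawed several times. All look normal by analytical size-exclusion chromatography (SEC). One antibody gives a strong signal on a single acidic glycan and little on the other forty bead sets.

Question 1: Does the result establish that this antibody is highly specific?

Answer: It does not. Unprotected freezing can give IgG new, selective-looking binding, and analytical SEC can remain normal. The damage is in the antibody, so replacing a printed slide with beads does not remove the concern. Direct evidence is limited to a few antibodies on one microarray platform, however, so the laboratory must check how its beads respond.

Question 2: How should the next batch be handled?

Answer: Above all, it must be stabilized before freezing, because additives are not known to undo damage. Limit time in acid during Protein A elution and, ideally, follow with preparative SEC. Determine the concentration and test an unfrozen portion early as a baseline. Then combine 200 µL of antibody with 50 µL of 1 M trehalose, or 180 µL with 20 µL of 10% bovine serum albumin (BSA). These leave 80% and 90% of the starting IgG concentration. BSA works well with a BSA-containing assay buffer, but choose trehalose if labeling, absorbance or SEC will follow. Trehalose might compete with a glucose-binding antibody, so compare both additives in that case. Freeze 20 µL aliquots rapidly, store at −80 °C and thaw each just once in water. Check long-stored aliquots against the baseline.

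Question 3: How can staff tell which signals to believe?

Answer: They should use the beads themselves. Take an IgG against a known protein and test it fresh, after repeated freezing in PBS and after brief acid exposure. Bead sets that gain signal are artifact-prone. Dinitrophenylated BSA, Kdo trisaccharide and highly charged glycosaminoglycans are worth watching if present. Each run should also include control antibody purified and stored like the samples. Doubt signals shared with it, tied to one linker or governed by charge, and look for agreement among related sugars. Put aside antibodies that bind only artifact-prone beads. As a true binder could be lost, retest important ones after preparative SEC or new expression, and verify hits with a separate assay.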